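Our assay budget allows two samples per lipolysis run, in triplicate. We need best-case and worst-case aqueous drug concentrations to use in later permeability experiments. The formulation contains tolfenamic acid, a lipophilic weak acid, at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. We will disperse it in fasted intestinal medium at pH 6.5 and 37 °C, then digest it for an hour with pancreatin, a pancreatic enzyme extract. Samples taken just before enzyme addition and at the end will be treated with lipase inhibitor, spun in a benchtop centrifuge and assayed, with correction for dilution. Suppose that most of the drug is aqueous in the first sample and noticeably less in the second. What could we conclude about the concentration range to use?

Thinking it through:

Before enzyme addition, much of the tolfenamic acid will sit in fine droplets of glyceride and surfactant. A benchtop spin will not clear these, so a high first reading includes drug that is carried in oil. Permeation depends mainly on freely dissolved drug, which could be quite low at that moment.

Once pancreatin arrives, medium-chain glycerides digest largely within minutes. The droplets shrink and release their load, and starting at 90% saturation leaves little spare capacity. Free drug could then peak above its solubility and precipitate. Meanwhile, fatty acids and monoglycerides join the bile salts, ionise and rearrange into micelles and vesicles, so solvent capacity keeps changing. A freshly formed precipitate, particularly an amorphous one, could partly redissolve. Our weak acid makes that more plausible, since with a pKa near four it is over 99% ionised in water at pH 6.5. The aqueous concentration could therefore dip and recover, or it could still be falling at an hour as crystals grow. Both paths would give us the same two readings, and triplicates would not distinguish them.

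Could the fall simply be an artefact? Dilution is corrected, and the inhibitor stops further digestion in the tube, so neither is a likely explanation. Released fatty acids could lower the pH and with it the drug's solubility, but under the usual pH-stat control that should be minor. We can reasonably accept the decline as real.

We could conclude that less drug remains in the aqueous phase after an hour of digestion, but not that these values are the best and worst cases. We are confident that two endpoints cannot establish those limits, though less sure that a hidden dip actually occurs. Before fixing the range, we would spend one more triplicate run on samples at about five and fifteen minutes. We would then test permeability with the actual digests from the highest and lowest points, since equal concentrations in plain buffer risk misrepresenting the free drug.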